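An enzyme copying RNA sometimes slips past the modified base m1A without leaving a trace. How often depends on the site, possibly through folding, so a detection rate borrowed from another site can make abundant modification look scarce.

In dual-energy CT, a size correction designed for iodine adjusts calcium too much, because calcium's signal ratio varies less with body size. Both methods impose the reference case's behaviour on something different.

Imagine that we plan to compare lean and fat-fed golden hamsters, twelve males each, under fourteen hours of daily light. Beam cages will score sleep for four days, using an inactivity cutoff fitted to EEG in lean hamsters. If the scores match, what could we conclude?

Notice whose data set the scale. Whenever one group supplies it, another group's distinctiveness can get lost. Lean hamsters stand where the reference site and the iodine stood, so matching scores might hide extra sleep in the fat-fed animals. For hamsters, that remains a suspicion.

For diet-induced obese mice, we know that beam scoring can remove the excess that EEG shows, with 20, 30, 40 and 50 seconds all failing. And recalibrating may be harder than for a scanner, since diet can change sleep itself without a parallel change in activity. So leave the sleep question open and report the counts as locomotion. Then record EEG/EMG alongside the beams in both groups, across light and dark, and compare sleep from the EEG.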